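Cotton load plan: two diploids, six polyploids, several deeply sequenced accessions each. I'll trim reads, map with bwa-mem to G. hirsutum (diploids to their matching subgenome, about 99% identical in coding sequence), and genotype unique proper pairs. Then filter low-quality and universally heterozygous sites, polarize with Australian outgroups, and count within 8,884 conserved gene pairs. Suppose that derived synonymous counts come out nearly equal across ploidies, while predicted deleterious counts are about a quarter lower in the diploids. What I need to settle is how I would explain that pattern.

If your explanation turned out wrong despite clean quality checks, I would look first at the reference. The diploids are mapped to another species, and reads that never align leave no bad genotype to flag. Losing their derived alleles could make them look less burdened. However, 1% coding divergence means only one or two mismatches in a typical read, which bwa-mem handles easily, especially in conserved genes at high depth. To produce your result, mapping would have to lose a quarter of the deleterious alleles while sparing synonymous alleles in the same exons and reads. The aligner knows nothing about codons, so your matching synonymous counts make that very unlikely.

Homoeolog mismapping could instead inflate the polyploid counts by turning differences between subgenomes into apparent variants. Unique proper pairs and removal of universally heterozygous sites address most of this, and any remainder should also inflate synonymous counts substantially.

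The step that the synonymous comparison really cannot see is the deleteriousness prediction. Some predictors treat reference alleles as benign, which matters when the reference belongs to one of your groups. That would mainly hide derived alleles shared with G. hirsutum, though, lowering the polyploid burden and shrinking your gap. Scoring ancestral-to-derived changes, with cotton excluded from the conservation alignment, avoids it.

I would therefore explain the pattern as weaker purifying selection in the polyploids. Equal synonymous counts indicate comparable mutation input and detection, while the polyploids have retained about a third more predicted deleterious alleles. The likeliest cause is masking, because a working homoeolog shelters a damaged copy from selection. A founding bottleneck may have contributed, and the six polyploids share one origin, so these counts cannot fully separate the two causes. Describe the result as faster accumulation of putatively deleterious mutations, since masked alleles need not impose a matching fitness cost.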